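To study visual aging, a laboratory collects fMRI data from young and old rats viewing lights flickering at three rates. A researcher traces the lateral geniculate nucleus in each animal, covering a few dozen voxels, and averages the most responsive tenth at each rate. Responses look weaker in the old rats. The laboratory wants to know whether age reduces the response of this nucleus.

Question 1: Why is treating every rat alike insufficient?

Answer: Each value rests on a few voxels, and the border decides which are eligible. A tracing might include a vein or adjacent tissue that contributes differently at different ages. Measurement bias therefore need not cancel. This concern rests on limited human auditory evidence, so it needs testing in rats.

Question 2: How can the laboratory test it?

Answer: The priority is to compare age-blind tracings with one rat atlas mask, changing nothing else. Under each boundary, select the top 10% by each rate's t-statistic, then by a single omnibus F-test, and also average the full mask. The F-selected set serves for comparing rates. Divide the mean condition coefficient by those voxels' mean baseline and multiply by 100. Report both age means and their difference, with its confidence interval, for all six versions using the same animals and model. Finally, compare tracing-minus-atlas values between ages to test the interaction.

Question 3: When is a firm conclusion justified?

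Answer: The reduction must persist at roughly the same size under both boundaries. If it does not, describe it as method-dependent and examine mask volume, registration, temporal signal-to-noise and peak locations by age. The atlas is not automatically correct.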